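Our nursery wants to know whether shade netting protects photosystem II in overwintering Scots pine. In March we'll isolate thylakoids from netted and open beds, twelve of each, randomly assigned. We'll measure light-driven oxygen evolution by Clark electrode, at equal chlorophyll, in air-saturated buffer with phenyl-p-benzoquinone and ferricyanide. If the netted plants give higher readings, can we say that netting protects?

People will ask whether the netted beds just had better positions, but your replicated random assignment answers that.

The harder matter is that your reading is one flux minus another. A treatment can raise such a number by increasing the first or by reducing the second, and the number can't tell you which.

In pine thylakoids, light drives oxygen consumption as well as evolution, and your acceptors don't stop it. It clips summer traces, and by early spring it is strong enough to send them downward. Both groups will read too low, and "higher" may only mean less negative. I don't know whether shade changes the uptake, but if it weakens it, you could recommend netting for protection it never gave.

To support the claim, compare the beds with oxygen removed, so that uptake lacks its substrate. Run nitrogen through a needle into the closed chamber until you see zero. Add the thylakoids in the dark and keep the gas on until zero returns, usually 8–10 seconds, since the addition admits oxygen. Then stop it, seal without bubbles and promptly illuminate for 60 seconds. Compare early linear slopes, before much oxygen builds up. If the netted plants still lead, you have good evidence that they retain more photosystem II activity.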